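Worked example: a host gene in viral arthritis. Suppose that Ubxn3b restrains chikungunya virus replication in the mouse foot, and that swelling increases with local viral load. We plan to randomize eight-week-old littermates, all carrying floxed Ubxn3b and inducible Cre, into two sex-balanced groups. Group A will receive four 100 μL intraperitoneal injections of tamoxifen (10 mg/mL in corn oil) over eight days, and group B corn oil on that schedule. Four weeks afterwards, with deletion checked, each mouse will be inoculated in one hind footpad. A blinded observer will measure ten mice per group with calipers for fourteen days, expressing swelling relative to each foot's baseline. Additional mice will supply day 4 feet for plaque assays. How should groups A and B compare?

Let's start with what our readouts rely on. Caliper measurement of chikungunya arthritis was established in ordinary mice, and it assumes comparable starting feet and an ability to mount inflammation. We have randomized adult littermates, each foot is its own baseline, and our premise says that swelling follows viral load. Deleting the gene in adulthood also avoids developmental differences in foot size.

Using oil as the control assumes that tamoxifen and Cre activation leave no important effects of their own. Tamoxifen can alter immune responses, and only group A receives it. However, we give about 4 mg in total and wait four weeks, by which time the drug and acute Cre toxicity should have largely gone. To reverse our prediction, any lingering effect would have to outweigh the loss of a viral restriction factor, which is unlikely. Tamoxifen-treated Cre mice lacking the floxed allele would tighten the attribution, but would not change our expectation.

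We should therefore see higher day 4 plaque titres and greater relative swelling in group A than in group B. The swelling difference should be clearest around the usual peak, roughly days 6 to 8, and narrow as the feet recover. Its size depends on how strongly Ubxn3b restrains the virus.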